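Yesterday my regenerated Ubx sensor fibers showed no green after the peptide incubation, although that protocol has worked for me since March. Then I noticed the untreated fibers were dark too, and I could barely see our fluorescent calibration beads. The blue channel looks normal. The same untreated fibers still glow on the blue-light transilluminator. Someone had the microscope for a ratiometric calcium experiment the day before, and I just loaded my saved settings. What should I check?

The microscope is most likely still set up for the calcium experiment, with the wrong filter or dichroic in your green path. Dim beads and fibers that still glow on the transilluminator point to the optics, and saved settings won't restore anything moved by hand.

Ask the previous user what they changed, then check these in order, using the beads as your sample:

1. Check the cube and excitation filter. Fura-2 uses 340 and 380 nm excitation, which excites GFP poorly, and its filters may now occupy your usual slot. Read the actual labels, since the software may still say GFP. You want roughly 470/40 excitation, a 495 nm dichroic and 525/50 emission.
2. Check the light source. The light guide may have been moved to a UV source, or the blue LED switched off, either of which could leave your blue channel working.
3. Check the emission side. An image splitter or swapped emission filter could be blocking or diverting the green light, especially if they used a FRET calcium sensor. Bypass the splitter and restore your filter.

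The quickest test is to select your green channel and hold white paper on the stage, keeping clear of the eyepieces until you've ruled out UV. A bright blue spot should appear. No spot or a faint violet glow suggests an excitation problem, although UV also makes brightened paper glow blue, so use an unbrightened card or filter paper if you can. If excitation is right and the beads are bright by eye, check the camera path, then compare exposure and gain with an old image's metadata.

If that fails, give the facility manager your bead images and use another microscope meanwhile.

Keep yesterday's regenerated fibers in buffer, cold and dark, and put them on the transilluminator beside the untreated ones. They may well have worked, so reimage them once the beads look normal before repeating anything.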